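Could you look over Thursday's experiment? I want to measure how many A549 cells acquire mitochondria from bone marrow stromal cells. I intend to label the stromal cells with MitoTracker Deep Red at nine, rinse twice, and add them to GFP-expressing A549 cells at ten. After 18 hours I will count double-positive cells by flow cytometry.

Move the staining to Wednesday. An hour after rinsing, donors are still releasing dye, which labels the A549 cells' own mitochondria and gets counted as transfer.

After staining, rinse with PBS, wash five times with growth medium, and leave the donors attached in dye-free medium for 24 hours. On Thursday, rinse, harvest and wash the pellet twice before mixing.

That interval rests on limited microscopy evidence, so check it on your cytometer. Recipients kept for 18 hours beneath these donors in a 0.4 µm insert should match recipients beneath unstained donors.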